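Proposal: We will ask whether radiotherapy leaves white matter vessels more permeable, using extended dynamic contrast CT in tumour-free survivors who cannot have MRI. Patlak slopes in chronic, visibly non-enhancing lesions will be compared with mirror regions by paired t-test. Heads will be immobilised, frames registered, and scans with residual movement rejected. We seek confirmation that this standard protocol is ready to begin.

Review: Motion is the obvious concern in a long acquisition, but the restraint, registration and rejection rules cover it. My concern is that the treatment may alter how much barrier exists, while the outcome is read solely as how well it seals. Whenever a signal sums contributions over an area, shrinking that area can lower the signal, even if each remaining part contributes more than before.

With CT as with MRI, the Patlak slope approximates the product of permeability and vessel surface. Radiation can destroy capillaries and dilate surviving vessels, so the test could understate the injury and offer false reassurance. I am extrapolating from MRI of age-related lesions, where laboratories themselves report plasma volume changes in both directions, so this needs checking in these patients.

Before starting, amend the analysis to retain the intercept, expressed as plasma volume (vp). Report it for lesions and mirror regions, and plot the slopes against it to see whether the regions overlap and share a linear trend. Replace the t-test with repeated-measures models that include and omit vp, and give both regional contrasts with confidence intervals.

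The protocol should also say that vp is an imperfect substitute for surface, because dilated vessels contain more plasma relative to their wall area. Describe an increase that persists as suggesting greater permeability, and one that adjustment removes as still compatible with leakier vessels.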